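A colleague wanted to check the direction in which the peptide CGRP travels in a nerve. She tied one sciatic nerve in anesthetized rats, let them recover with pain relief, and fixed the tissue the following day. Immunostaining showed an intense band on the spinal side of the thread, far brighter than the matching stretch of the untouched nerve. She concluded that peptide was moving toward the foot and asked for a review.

Her reading is sound. Next-day fixation is a problem in preparations such as the Aplysia esophageal nerve at about 15°C, where buildup may not appear and one must wait three days for disconnected axons to fade. She worked on rat sciatic nerve at mammalian body temperature, where peptides routinely accumulate at a ligature within hours. Her band also exceeds the untouched control, so it represents a real gain. She should keep her schedule, quantify the band against that control, and report outward transport.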